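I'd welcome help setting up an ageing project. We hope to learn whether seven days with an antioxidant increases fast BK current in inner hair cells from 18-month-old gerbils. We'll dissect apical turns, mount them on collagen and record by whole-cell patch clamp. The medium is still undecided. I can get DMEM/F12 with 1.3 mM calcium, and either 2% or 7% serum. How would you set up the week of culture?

Your treatment takes long enough for the culture conditions to become a treatment themselves. When a cell's adult character is kept up by a signal it normally receives all the time, a week without the signal can erase the trait you hope to improve.

Inner hair cells get such a signal from transducer channels that stand open in the low calcium of endolymph. At 1.3 mM most close, and the depolarisation is lost. I suspect that BK would collapse in both your groups. You could miss a real benefit, or blame the low currents on old age.

That expectation comes from gerbils aged 18–24 days. Their apical cells can be recorded for at least eight days, yet in ordinary medium fast BK vanishes by about day 5, and the immature inward rectifier returns to about 100 pA by day 8. Reducing calcium preserves more BK. Whether old tissue survives or responds similarly needs testing.

Before using the antioxidant, culture a few old explants with and without roughly 2.2 mM HEDTA, adjusted to give about 40 µM free calcium. Compare day 7 currents with acute cells from equally old animals. If the cells survive and buffering retains more BK, run the antioxidant and vehicle groups side by side in that medium.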